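Why would a dim cell seem to respond weakly? I have been reading about adrenal cells, whose calcium signals are divided by resting fluorescence. With little indicator present, the cell's own glow probably dominates that baseline and shrinks the ratio. Subtracting an empty patch of dish cannot remove what the cell itself contributes.

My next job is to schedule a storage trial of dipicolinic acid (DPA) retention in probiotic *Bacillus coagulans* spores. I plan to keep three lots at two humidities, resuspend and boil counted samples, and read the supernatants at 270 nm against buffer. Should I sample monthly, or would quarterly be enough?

Buffer is my empty patch of dish, and any other absorbing material from the spores is the cell's glow. Mine would add to a reading instead of a denominator, so DPA would look too high, and either schedule could miss its loss.

*Clostridium difficile* spores with negligible DPA can have high A270 even unboiled, so matching boiled readings cannot certify normal content. Whether my species does this is unknown. I will start monthly, giving every lot at each humidity its own unboiled aliquot, held at 37°C while its partner boils for an hour. I will subtract the readings and confirm both supernatants by terbium fluorescence, which should also distinguish leaked DPA from background. Only confirmed stability would justify going quarterly.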